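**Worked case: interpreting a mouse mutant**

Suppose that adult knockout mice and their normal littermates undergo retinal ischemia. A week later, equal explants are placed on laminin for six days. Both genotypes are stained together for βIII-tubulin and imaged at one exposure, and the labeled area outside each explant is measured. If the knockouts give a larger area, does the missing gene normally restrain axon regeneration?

Staining batch is the first concern for most readers, but the samples are processed together. The weaker link is the use of a single identifier in a disturbed system. Such systems can fill with other entities that satisfy the same test, and the intended population receives the credit. In short bowel syndrome, for example, stool DNA suggests a bile acid conversion that is barely occurring, probably because bacteria without the pathway have similar genes.

Here the test is tubulin staining, and the credit goes to axons. A mutation that increased the spread of other labeled cells would be wrongly described as releasing regeneration.

In rats, ischemia increases the migration of Müller cells and astrocytes from explants, and some express βIII-tubulin, so area can expand with no extra axon growth. The same should be suspected in these mice, and the result supports only a difference in labeled area.

To decide, co-stain both genotypes for the glial marker GFAP and look for double-positive cells. Blind to genotype, count thin, tubulin-positive, GFAP-negative fibers crossing a line 200 µm from the edge, using confocal sections where they run along glia. Record glial area separately, and average five to eight explants per retina. If the gene restrains axon regrowth, the knockouts should still lead in crossing counts.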